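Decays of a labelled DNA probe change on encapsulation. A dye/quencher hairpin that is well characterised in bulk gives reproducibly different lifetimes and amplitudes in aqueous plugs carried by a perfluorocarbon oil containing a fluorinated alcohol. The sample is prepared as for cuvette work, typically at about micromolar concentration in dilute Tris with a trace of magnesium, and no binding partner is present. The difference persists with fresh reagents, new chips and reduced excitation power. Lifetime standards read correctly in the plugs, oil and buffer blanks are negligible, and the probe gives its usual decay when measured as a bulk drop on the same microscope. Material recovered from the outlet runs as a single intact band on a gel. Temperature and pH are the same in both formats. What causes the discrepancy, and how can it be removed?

The likeliest cause is too little salt, which lets the oil/water interface alter dye/quencher contact even when salt has no effect in bulk. The mechanism is uncertain, but the labels may adsorb where the fluorinated alcohol passivates poorly. Alternatively, alcohol dissolving into the plugs may loosen the stem.

Start with 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 in every aqueous inlet. The salt needed may vary with probe and carrier, so raise it in both formats until lifetimes and amplitudes agree.

If they still differ, measure the probe in bulk using buffer previously equilibrated with the carrier and cleanly separated. A changed decay implicates dissolved alcohol. A normal decay, with bright plug rims or a larger discrepancy in smaller plugs, implicates adsorption.

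For either cause, or if you need low salt, replace the alcohol with 1 to 2% PEG-based fluorosurfactant in HFE-7500 or FC-40. Adding 2 to 5 mM MgCl2 also stabilises the stem. If the carrier must stay, try 0.05% Tween 20. Remeasure the bulk reference after any buffer change.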